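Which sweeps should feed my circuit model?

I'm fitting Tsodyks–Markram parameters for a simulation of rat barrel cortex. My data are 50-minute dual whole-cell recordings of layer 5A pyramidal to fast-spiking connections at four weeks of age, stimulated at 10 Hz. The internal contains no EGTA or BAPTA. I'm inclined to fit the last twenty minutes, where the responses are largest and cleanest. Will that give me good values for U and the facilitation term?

Your cleanest sweeps come after at least half an hour of presynaptic dialysis. At this synapse, that appears to increase release even without chelators. Expect EPSPs to roughly double, failures to become rarer and mild facilitation to disappear. Your fit would probably overestimate U and underestimate facilitation.

Realign every recording to the pyramidal cell's break-in, counting time spent finding a partner. Drop pairs with access changes above 15%. Plot five-sweep means relative to the last ten minutes, then compare early and late failures and mean EPSP2 / mean EPSP1 within pairs.

Fit the first ten minutes after break-in and the plateau separately. Use the early parameters, which probably lie closer to the intact synapse, and rerun the simulation with the plateau set as a sensitivity check. Pairs found late cannot supply early values.

Don't assume the growth is postsynaptic polyamine washout. The evidence for a presynaptic source is limited, but you can test it by replacing each partner separately after 45 minutes and seeing which replacement restarts the climb.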